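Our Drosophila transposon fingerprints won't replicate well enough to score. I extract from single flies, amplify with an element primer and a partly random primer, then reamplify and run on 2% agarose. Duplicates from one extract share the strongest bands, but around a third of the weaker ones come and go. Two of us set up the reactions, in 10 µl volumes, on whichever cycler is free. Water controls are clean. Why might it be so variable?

The likeliest cause is the partly random primer. It primes imperfect sites by chance in the early cycles, and reamplification turns those chance events into bands. Good sites amplify every time, which explains your stable strong bands. Since duplicates from one extract disagree, differences between flies aren't the explanation.

Three things could be making it worse:

1. There may be too little usable template. Crude single-fly extracts can be dilute or inhibitory, making inefficient priming more erratic. Clean up the DNA, measure it fluorometrically and use a fixed amount, around 5 to 10 ng.
2. The cyclers may differ. Low-stringency priming is sensitive to block temperature and ramp rate, so use one machine and one program throughout.
3. Small pipetting differences may be getting amplified. Move to 20 to 25 µl with a hot-start polymerase and one master mix, and transfer at least 2 µl at a time. Dilute the first product consistently, say 1:50, and limit the second round to about 20 to 25 cycles, using a nested element primer.

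To separate these, have one person run four replicates of a purified, pooled-fly DNA at both 1 and 10 ng, from one mix on one cycler, alongside four of a usual extract. If only the higher input replicates well, template is limiting. If everything agrees, change the cycler and then the operator. If weak bands still flicker throughout, the priming itself is responsible.

Include a first round with only the random primer and reamplify it as usual, since some bands may not involve the element at all. If it gives bands and you reamplify on that primer's tail, try about 20 stringent cycles where only the element primer binds, then just one to three permissive ones. This should favour junctions, which need one inefficient random priming event while background needs two, though true junctions can still drop out.

If the strong bands give enough polymorphism, run everything in duplicate, drop unreliable band positions across the whole dataset and report the mismatch rate. If you need the weaker ones, switch to adapter-ligation transposon display, where restriction sites define the fragments, and resolve them on PAGE or a capillary instrument. One fly usually provides enough DNA, and I'd make that switch if one round of tightening up doesn't work.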